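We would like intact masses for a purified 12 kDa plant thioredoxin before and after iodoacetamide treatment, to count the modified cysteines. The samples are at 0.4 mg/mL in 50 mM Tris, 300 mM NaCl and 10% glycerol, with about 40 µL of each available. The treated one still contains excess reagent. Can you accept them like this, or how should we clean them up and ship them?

There is plenty of protein, about 16 µg per sample, and that buffer is usually acceptable for LC-MS with online desalting. Direct infusion would need cleanup first. Either way, please deal with the excess iodoacetamide now, because continued reaction at other residues can inflate the count.

- Quench with DTT at about twice the iodoacetamide concentration for 15 minutes. Do this only once labelling is complete. If preserving disulfides matters, skip DTT and desalt immediately.
- Pass each sample through a 0.5 mL, 7 kDa cutoff spin desalting column equilibrated in 100 mM ammonium acetate, twice for direct infusion. A C4 tip eluted with 50% acetonitrile and 0.1% formic acid also works for a few micrograms.
- Keep 10 µL of each in reserve, freeze the rest in low-binding tubes and ship overnight on dry ice early in the week, after confirming the delivery date.
- Include the exact sequence with tags, the final buffer and the reduction and labelling conditions.

Each modified cysteine adds 57.02 Da, and each disulfide subtracts 2.02 Da from the fully reduced mass. An oxidized active site will not label, and even reduced thioredoxin may label mainly at its more exposed active-site cysteine when folded. For a total count, reduce an aliquot with 5 mM TCEP in 6 M guanidine at pH 8, then use 20 mM iodoacetamide for 30 minutes in darkness.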